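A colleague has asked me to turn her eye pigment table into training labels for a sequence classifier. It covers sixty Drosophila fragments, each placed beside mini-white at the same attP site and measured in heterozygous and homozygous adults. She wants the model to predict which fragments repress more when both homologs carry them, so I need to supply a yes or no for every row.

My labels depend on what the reporter does alone. At some sites its pigment far more than doubles in homozygotes, so a twofold cutoff could teach the model that real silencers are negatives.

I'll request both zygosities of the insert-free reporter at her site, matched to her flies for age and sex. Then I'll compute (fragment het/hom) / (insert-free het/hom), including uncertainty from all four readings. Scores clearly above 1 get a yes for that site, scores tightly around 1 get a no, and imprecise ones stay unlabeled. Training has to wait for that control.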